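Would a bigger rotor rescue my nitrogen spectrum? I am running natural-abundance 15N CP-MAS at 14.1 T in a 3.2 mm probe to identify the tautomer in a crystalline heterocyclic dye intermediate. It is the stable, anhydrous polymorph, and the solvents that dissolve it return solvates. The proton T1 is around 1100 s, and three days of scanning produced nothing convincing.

A larger rotor offers perhaps a few times more signal. Nitrogen CP also waits on proton recovery, and shortening that could offer thirtyfold. Add 1.6 mol% anhydrous copper(II) chloride to some powder and ball-mill at 30 Hz for half an hour, with no liquid. This can take T1 down to about a second without changing the polymorph. Success is not established across compounds, and heterocycles may bind copper, so compare diffraction patterns and carbon shifts with untreated material. If they match, measure T1 again and recycle at 1.3 × T1.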